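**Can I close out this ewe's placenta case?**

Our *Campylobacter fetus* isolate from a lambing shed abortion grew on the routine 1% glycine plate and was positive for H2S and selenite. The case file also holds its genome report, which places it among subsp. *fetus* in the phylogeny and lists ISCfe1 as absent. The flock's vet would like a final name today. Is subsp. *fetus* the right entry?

**Accepted answer**

Glycine tolerance can reach 1.1% in subsp. *venerealis*, including biovar intermedius, so both subspecies may grow on a routine plate. When a name depends on biochemistry, you therefore test a range of concentrations and reserve *fetus* for isolates growing above 1.1%.

Your identification, however, already has a genome phylogeny behind it, and the missing ISCfe1 agrees. Genetic typing is the preferred evidence, and extra glycine plates would only offer a weaker answer to the same question. Enter *C. fetus* subsp. *fetus*, cite the sequencing, and send it today.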